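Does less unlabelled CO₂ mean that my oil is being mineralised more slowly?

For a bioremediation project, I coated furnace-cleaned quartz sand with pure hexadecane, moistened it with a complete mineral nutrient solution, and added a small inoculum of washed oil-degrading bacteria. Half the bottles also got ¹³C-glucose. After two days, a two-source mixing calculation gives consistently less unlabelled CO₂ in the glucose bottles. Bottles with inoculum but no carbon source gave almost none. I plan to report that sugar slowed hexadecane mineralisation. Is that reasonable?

Your reading is sound. The time to worry is when the unlabelled source is soil organic matter, which microbes may keep dismantling for nitrogen while they burn sugar. Then you would pair the gas measurements with ¹⁵N pool dilution.

Your furnace-cleaned sand has no organic matter, and hexadecane offers no nitrogen, so that process cannot be hiding here. Take unlabelled CO₂ with glucose minus unlabelled CO₂ without it, attach a confidence interval, and report reduced hexadecane mineralisation over the two days.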